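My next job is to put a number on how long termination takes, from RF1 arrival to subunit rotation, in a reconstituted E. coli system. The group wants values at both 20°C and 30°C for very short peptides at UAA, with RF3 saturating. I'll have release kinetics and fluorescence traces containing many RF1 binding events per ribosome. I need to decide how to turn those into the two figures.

It's tempting to average the plentiful repeat events and add the release time. But what would those events represent? After the first round the ribosome has already terminated, and it no longer shows the extra delay I need to include. At 20°C I'd be adding roughly a third of a second to half a second, when the real wait is around 30 s. Saturating RF3 doesn't rescue that estimate.

So each ribosome gives me just one useful interval, from its first RF1 binding until it rotates. That means I need fresh peptidyl-tRNA complexes for every movie, with the camera running before RF1 goes in. Six minutes at 10 frames per second should do, with dyes chosen to last well beyond the wait. I'll file repeat events separately.

At 30°C the shortcut would lose only about a second. That could be tolerable elsewhere, but it would skew this comparison. Such steep temperature dependence also calls for a probe at the sample. I'll time first bindings at both temperatures and report those two means.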